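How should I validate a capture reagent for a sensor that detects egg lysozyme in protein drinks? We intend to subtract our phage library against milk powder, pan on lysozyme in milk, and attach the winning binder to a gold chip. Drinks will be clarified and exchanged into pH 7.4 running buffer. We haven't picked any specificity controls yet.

Best answer: People will warn you about acidity and sugar upsetting the sensor, but your buffer exchange handles both.

Look instead at your use of a many-protein blocker that harbours one of the target's kin. Subtraction is supposed to remove clones that recognise both, but it can fail, conceivably because the shared surface is poorly exposed in the mixture. There is too little evidence to say how often.

Lysozyme's kin in milk is α-lactalbumin, also a major ingredient of whey drinks. A cross-reactive sensor could flag an egg-free product.

Make that your first control, because subtracting and panning with milk can still deliver binders with no preference between the two proteins. Follow milk-only wells by phage ELISA every round, and be especially wary if they stay high. Titrate purified bovine α-lactalbumin alongside lysozyme, doubling from roughly 0.08 to 10 µM, and test serum albumin at 10 µM. Put the parent scaffold through the same panel. Keep orientation and fitting constant, and choose clones by the highest Kd(α-lactalbumin)/Kd(lysozyme).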